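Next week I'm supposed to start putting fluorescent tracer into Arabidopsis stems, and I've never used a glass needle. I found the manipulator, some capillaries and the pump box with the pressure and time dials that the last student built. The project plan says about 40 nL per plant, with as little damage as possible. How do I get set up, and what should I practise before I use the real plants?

Start by getting repeatable 40 nL drops in oil, then practise on spare plants. Ask for the last student's notes and book a needle puller now, because the capillaries need pulling to a point.

- Pull about twenty needles with short, stiff tapers, preferably from filament glass. Break the tips at an angle to about 10 to 20 µm, wearing eye protection.
- Spin or filter the tracer, backfill 2 to 3 µL with a loading tip, and mount the needle securely.
- Under a dissecting microscope, inject into mineral oil, starting near 10 psi and 100 ms if the box allows. Adjust the time until suspended drops measure 0.42 mm against a stage micrometer. Aim for ten within about 5% in diameter, and recalibrate each needle. If drops are erratic and the box starts a small pump for each shot, try full pressure with shorter pulses, since a weak drive may barely overcome surface tension at the tip.
- Support a stem against modelling clay, enter shallowly along the needle's axis, pulse, and wait ten seconds before withdrawing.

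Practise with dye on cut stems, then intact plants, until ten in a row take it without leaking. Stems resist flow more than oil does, so mark the meniscus and check that it falls over repeated shots. If tracer wells out, try several smaller pulses. If nothing moves, test for a clog in oil before raising the pressure.

Finally, section a few stems to confirm tracer location, with a buffer-only control for wound autofluorescence.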